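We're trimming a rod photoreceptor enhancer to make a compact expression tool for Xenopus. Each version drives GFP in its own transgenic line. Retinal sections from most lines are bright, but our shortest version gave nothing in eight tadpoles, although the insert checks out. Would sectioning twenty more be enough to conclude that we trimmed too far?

More GFP-only sections cannot settle it. If that line's rods are gone or have changed identity, even a functional enhancer could stay dark, however good the insert and the other lines look. Co-stain its retinas for GFP and endogenous rhodopsin, beside a bright line of the same stage. If the rods look normal and lack GFP, report no detectable activity at that stage. If rhodopsin is missing too while the control stains well, report the construct as inconclusive and examine an independently made line before deciding you removed something essential.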